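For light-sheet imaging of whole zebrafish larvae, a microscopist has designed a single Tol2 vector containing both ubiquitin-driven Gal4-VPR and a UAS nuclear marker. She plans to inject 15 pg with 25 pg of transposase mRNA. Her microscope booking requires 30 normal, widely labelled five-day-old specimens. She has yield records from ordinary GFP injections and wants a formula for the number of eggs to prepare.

A usable specimen must stay healthy and be labelled. Let s be the fraction of injected embryos healthy on day five, and r the fraction of those that are widely labelled. Injecting N eggs yields about N × s × r specimens, so N = 30 / (s × r), plus a margin.

Borrowing s from GFP records assumes that the cargo does not affect survival. Here, integration sustains widespread Gal4-VPR expression, which at this dose pushes s toward zero. Survivors probably express little driver, so r should fall too. As their product approaches zero, N becomes impractically large.

The design must therefore raise s. Rebuilding with QF-VPR and QUAS retains strong activation while substituting a much less toxic DNA-binding domain.

Thresholds have little independent confirmation, so measure both fractions for the new vector. Test 1, 3, 7.5 and 15 pg with transposase, using about 100 embryos per condition over three clutches. Run transposase alone and with a frameshifted driver as controls. Enter the day-five fractions from the best dose into the formula.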